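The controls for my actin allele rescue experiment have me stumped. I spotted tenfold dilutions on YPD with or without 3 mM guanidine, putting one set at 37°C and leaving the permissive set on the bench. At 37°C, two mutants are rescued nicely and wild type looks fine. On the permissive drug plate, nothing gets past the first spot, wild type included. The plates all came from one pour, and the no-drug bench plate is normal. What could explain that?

Most likely guanidine is more toxic at your bench temperature. Although 3 mM is tolerated at 30 and 37°C, it can slow or prevent colony formation at about 22°C, especially from diluted cells. Wild type fails too, so the actin alleles aren't responsible, and growth at 37°C on the same pour argues against a dosing error. A one-off bad plate is the less likely alternative.

Move the stalled plate to 30°C, where recovery would support a temperature effect. There's no established temperature cutoff, so spot the same dilutions on duplicate 0, 0.5, 1, 2 and 3 mM plates at measured bench temperature, 25, 30 and 37°C. Give the cool plates extra days to distinguish slow growth from arrest.

Use 30°C as your permissive control if the mutants tolerate it, or otherwise their warmest permissive temperature and the lowest dose that still rescues. Your 37°C rescue stands against its own no-drug control.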